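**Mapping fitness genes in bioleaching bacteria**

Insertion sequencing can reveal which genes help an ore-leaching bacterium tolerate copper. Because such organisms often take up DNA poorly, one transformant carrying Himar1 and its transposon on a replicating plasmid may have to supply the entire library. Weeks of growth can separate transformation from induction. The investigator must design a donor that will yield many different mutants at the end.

Select the most active transposase that the host can maintain throughout that interval. Activity alone misleads because promoters leak: losing a fraction p of cells each generation leaves a relative yield of (1 − p)^g after g generations.

C9 is the starting choice when short growth on a temperature-sensitive plasmid is enough. Where C9 transformants fail or decline, use E137K with both promoter and riboswitch regulation, and induce more cells. Support for this design comes from Chlamydia. Host differences remain unexplained, so compare donor and empty-vector cultures under selection for the full production period.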